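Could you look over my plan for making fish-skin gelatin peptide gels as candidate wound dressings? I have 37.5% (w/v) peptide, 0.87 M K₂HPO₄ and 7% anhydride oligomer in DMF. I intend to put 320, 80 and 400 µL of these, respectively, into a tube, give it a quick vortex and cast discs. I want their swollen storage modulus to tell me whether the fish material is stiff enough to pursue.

Keep those volumes, but hold back the oligomer. Concentrated phosphate can form a precipitate with the peptide, and cross-linking before it dissolves gives weak, patchy discs that you might blame on the fish gelatin.

Mix the peptide and phosphate thoroughly for 30 s or longer, until no haze remains. Clearing is not assured for every gelatin, so try a small portion first. Only then add the oligomer, vortex for 5 s and cast promptly. Saving the phosphate for last would leave the precipitate dissolving while the network forms.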